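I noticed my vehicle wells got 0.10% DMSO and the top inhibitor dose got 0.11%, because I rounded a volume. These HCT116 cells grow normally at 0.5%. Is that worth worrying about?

No, that isn't worth worrying about. The difference is 0.01 percentage points of DMSO, or an extra 0.01 µL in a 100 µL well, and both concentrations are far below the 0.5% your cells tolerate. Keep the data, normalise to your vehicle wells as usual and note the actual volumes in your notebook.

If the rounded volume was inhibitor stock, your top dose is also about 10% above nominal, as is any series diluted from it. That is well within normal variation between IC50 runs, but you can simply enter the true concentrations when you fit the curve.

Next time, you can avoid the rounding by making the series in DMSO at 1,000 times the final concentration, then diluting each point and the vehicle identically into medium. Every well then gets 0.1%.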